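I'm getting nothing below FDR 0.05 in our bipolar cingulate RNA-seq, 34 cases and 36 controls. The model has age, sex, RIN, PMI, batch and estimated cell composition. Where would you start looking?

My best bet is limited power. Bipolar effects in bulk cortex are small, and finding no hits with 70 brains is common.

Start with the raw p-value histogram. A rise near zero suggests underpowered signal, a flat one means little is detectable, and a slope toward one suggests unmodelled variation or poor filtering.

Next, filter with filterByExpr, and check PCA and sex genes for outliers or swaps. See whether diagnosis tracks batch or composition, and refit without the cell estimates as a sensitivity check, since they can absorb disease signal. If residual structure remains, try SVA, or qSVA for degradation that RIN misses.

If it's still empty, stop adjusting the model. Test gene sets with camera and compare your fold changes with PsychENCODE's bipolar results, neither of which needs significant genes.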